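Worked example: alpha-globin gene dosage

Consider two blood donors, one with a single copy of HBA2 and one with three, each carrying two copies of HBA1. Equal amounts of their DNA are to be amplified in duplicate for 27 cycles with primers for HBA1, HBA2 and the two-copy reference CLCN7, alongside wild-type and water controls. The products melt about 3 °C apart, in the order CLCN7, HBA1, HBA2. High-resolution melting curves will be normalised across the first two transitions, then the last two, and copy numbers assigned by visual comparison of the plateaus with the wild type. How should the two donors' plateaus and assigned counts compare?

The dye reports how much double-stranded DNA remains, so each melting step reflects the amount of one product. After normalisation across two transitions, the intervening plateau gives the fraction of their combined signal belonging to the later-melting product. Assuming equal signal per starting copy for illustration, the first plateau is HBA1/(CLCN7 + HBA1), and the second is HBA2/(HBA1 + HBA2).

One concern is that a ratio can change through either member, so a low second plateau could mean HBA2 loss or HBA1 gain. The first window resolves this by checking HBA1 against CLCN7. Fixed differences in product length and dye binding move the absolute heights, but they also affect the wild type and preserve the order.

Another concern is that exhausted reactions could yield similar amounts of product whatever the starting dosage, making both donors resemble the wild type. Stopping at 27 cycles with ordinary genomic inputs should limit this. Partial compression would narrow the gaps, especially for the extra copy, but erasing them would require the products to saturate almost independently of input, which nothing here suggests.

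Both donors should therefore overlay the wild type in the first window, at an idealised 50%. In the second, the one-copy donor should lie below the wild type, at about 33% against 50%, and the three-copy donor above it, at about 60%. The gain gives the smaller displacement but should remain visible. Both donors are assigned two HBA1 copies, with one and three HBA2 copies respectively, giving three and five alpha-globin genes in total.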